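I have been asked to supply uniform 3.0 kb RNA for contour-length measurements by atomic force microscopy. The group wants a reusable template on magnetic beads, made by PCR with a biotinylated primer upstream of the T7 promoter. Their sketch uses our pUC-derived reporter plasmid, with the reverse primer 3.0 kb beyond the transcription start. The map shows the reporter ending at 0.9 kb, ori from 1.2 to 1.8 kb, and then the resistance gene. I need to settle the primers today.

Following the polymerase along the map, I reach the origin after only 1.2 kb. That is my usable length. A pUC-type origin can stop roughly half of the T7 polymerases entering it, even when a motif search finds no terminator. PCR preserves that sequence, and putting it on beads does not remove it. We could end up imaging two populations and mistaking the short one for broken or compact molecules.

I am 1.8 kb short. I could clone at least that much extra DNA between promoter and origin, then place the reverse primer at 3.0 kb, ahead of the origin. It is quicker to amplify 3.0 kb from within a long cDNA, so I will do that. The forward primer will carry the biotin, a spacer and the promoter. I will check that the finished amplicon has only one T7 promoter.

Before making a batch, I will run a small transcription, treat the RNA with DNase, and examine it on a denaturing gel, since the cDNA could have stops of its own.

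The evidence on origin termination is limited. The exact stop is unknown, and its strength may differ with conditions or reading direction. If the group wants to test the original sketch, I will look for a band between 1.2 and 1.8 kb. A product ending in the origin should grow by the length of any DNA inserted ahead of the stop, and stay unchanged when I move the reverse primer farther out.

I cannot judge the proportions by brightness, because stain follows mass. I will divide each intensity by its band's length to get S for the short RNA and F for the full RNA, then calculate the stopped fraction as S/(S + F). If we were forced to keep that template, I would gel-purify the long band and budget for losing about half the molecules before recovery losses. Today I am ordering the cDNA primers.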